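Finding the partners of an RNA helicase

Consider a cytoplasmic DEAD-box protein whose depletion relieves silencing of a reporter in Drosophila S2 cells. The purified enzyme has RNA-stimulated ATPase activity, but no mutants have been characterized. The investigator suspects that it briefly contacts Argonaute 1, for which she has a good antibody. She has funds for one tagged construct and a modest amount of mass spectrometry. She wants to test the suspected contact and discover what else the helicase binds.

This enzyme has no validated trapping mutant, so the single construct should be wild type. Borrowing the motif II glutamate-to-glutamine change from Vasa is a gamble. In another helicase it can suppress hydrolysis and clamp RNA, yet reduce binding to protein partners.

Ordinary lysis also carries a risk, because magnesium permits the ATP turnover that releases substrates. Removing magnesium as the cells break may preserve complexes that assembled normally.

1. Express the full-length tagged protein, and prepare untagged cells as a negative control.
2. Lyse in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Leave out magnesium and ATP, and make sure the beads withstand the reductant.
3. Incubate with beads for one hour at 4°C, then wash three times in that buffer, still containing EDTA.
4. In parallel, process one small sample with 5 mM magnesium acetate instead of EDTA, and another with magnesium plus ATP or its nonhydrolyzable analog AMP-PNP.
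5. Blot for Argonaute 1 and divide its signal by that of recovered bait. Use the buffer with the best enrichment over the control to study this contact. When no candidate exists, compare bait-specific bands by silver staining.
6. For discovery, submit samples both with and without nucleotide. Some partners require it and others are displaced, so either condition alone can miss a group.
7. Confirm hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified helicase, since a longer list may include more background.
8. Switch to a mutant later only if it surpasses wild type in the same assay.

The evidence for chelation is qualitative and covers few helicases, and that for the mutant's failure is narrower still, so let the pilot decide. Avoid EDTA for assemblies that need divalent metals, such as ribosomes, and restore magnesium before measuring activity.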